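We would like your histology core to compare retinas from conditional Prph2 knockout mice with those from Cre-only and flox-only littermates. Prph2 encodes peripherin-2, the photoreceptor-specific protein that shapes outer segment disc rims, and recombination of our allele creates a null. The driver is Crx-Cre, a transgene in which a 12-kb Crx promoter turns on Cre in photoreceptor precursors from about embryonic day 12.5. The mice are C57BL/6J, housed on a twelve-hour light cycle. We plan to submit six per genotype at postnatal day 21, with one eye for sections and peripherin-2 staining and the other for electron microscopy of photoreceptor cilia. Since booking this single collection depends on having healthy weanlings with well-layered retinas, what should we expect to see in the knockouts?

Crx-Cre acts well before outer segments begin forming in the second postnatal week, so the knockouts should resemble a constitutive Prph2 null. Whether they reach weaning in good condition depends partly on where else the driver acts. The Crx promoter is also active in the pineal gland and bipolar cell lineage, but deleting a gene needed only in photoreceptors should be harmless there. Even unexpected germline recombination would not threaten survival, because mice lacking peripherin-2 entirely are viable and fertile.

Embryonic deletion could disturb layering if the protein contributed to precursor polarity or adhesion. Peripherin-2 instead works at disc rims, and is unnecessary for migration, outer limiting membrane formation or growth of the connecting cilium. The layers should therefore form normally. Cre itself can stress cells, and loxP sites can reduce expression, but the Cre-only and flox-only littermates would expose either effect.

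The remaining question is whether degeneration will remove the cells before collection. Photoreceptor death in the null begins at around two to three weeks, but takes many months to run its course under ordinary cyclic lighting. At day 21, most photoreceptors should remain, leaving plenty of cilia for electron microscopy.

Expect, with high confidence, healthy weanlings with well-layered retinas and an outer nuclear layer that is near normal or modestly thinned, with scattered dying nuclei. Outer segments should be essentially absent, bringing the inner segments close to the pigment epithelium. Peripherin-2 staining should be lost, apart from any occasional cells that escape recombination, while both control groups should show a bright outer segment band. Electron microscopy should show intact basal bodies and connecting cilia without organized disc stacks, along with abundant small vesicles in the subretinal space. Six mice per genotype is ample for a difference this large, and the day 21 collection can be booked as planned.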